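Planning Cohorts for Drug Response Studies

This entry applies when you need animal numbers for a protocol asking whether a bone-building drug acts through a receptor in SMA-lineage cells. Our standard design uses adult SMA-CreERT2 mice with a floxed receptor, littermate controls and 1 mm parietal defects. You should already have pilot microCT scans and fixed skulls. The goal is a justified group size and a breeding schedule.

The usual approach is to calculate group size from pilot microCT volumes. That endpoint can bury a substantial effect, because around 60% of new bone is dural and this driver reaches few cells there. Settle the endpoint first.

1. Map recombination in injured reporters on the exact deletion tamoxifen schedule, since different dosing can label different cells.
2. Prespecify new bone area at labeled sites as primary, normally the outer surface and leading edge. This choice matters most because it removes dilution by untargeted bone. Retain the dural site as an internal comparison.
3. Collect skulls at about five weeks. These defects close slowly, so early closure is unlikely to erase differences.
4. Preserve both surfaces, decalcify, and stain central sagittal sections with hematoxylin and eosin. Include 0.5 mm of flanking bone, extending this if pilot growth runs farther, because repair spreads outside the hole.
5. Distinguish new bone by cement line, staining and collagen alignment, as density thresholds do this poorly. Trace outer, edge and dural areas separately. Average each per mouse, since the animal is the experimental unit.
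6. Plan drug and vehicle groups for both genotypes. Test the genotype-by-treatment interaction within each compartment, because that asks whether deletion changes the drug response.
7. Calculate group size from the pilot variation in the primary areas and the smallest interaction worth detecting. Small pilots give uncertain estimates, so try a range of variances. Divide the required knockouts by their expected frequency to set breeding targets.
8. Keep total new bone and serial microCT as secondary outcomes to describe overall healing. Consider Col1a1(2.3)-CreERT2 as a positive control, since it reaches osteoblasts at all three sites.
9. At analysis, check that losses match the reporter map. Unchanged dural bone cannot show that the receptor is dispensable there, because most of those cells still carry it.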